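A hasty reader, seeing an oligonucleotide drug leave a sizing column alongside albumin, would declare albumin its carrier. But for a fat-linked version, that peak can survive in plasma with no albumin at all. Rarer proteins of about the same size may be responsible.

A brain protein, amyloid precursor protein, invites a similar slip. One antibody detects both its membrane-bound and released forms, which barely separate on a gel, so release can be overestimated. Neither a peak nor a band guarantees a single ingredient.

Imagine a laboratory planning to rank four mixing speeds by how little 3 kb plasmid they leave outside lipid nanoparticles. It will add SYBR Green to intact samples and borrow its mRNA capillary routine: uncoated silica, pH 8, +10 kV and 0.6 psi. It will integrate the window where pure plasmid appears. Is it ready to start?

That window is being treated as one substance's private address, yet any detectable neighbour moving at the same pace will be counted too. The particles, which also stain, correspond to the full-length protein or the overlooked carrier. Free DNA would read too high, and the ranking could reflect particle brightness.

The borrowed routine will not do. It resolves free mRNA, but plasmid and particles overlap. The laboratory should give the capillary a neutral coating to suppress the field-driven flow of buffer, then run at −10 kV with 0.6 psi pushing forward. This is known to deliver free DNA well before the particles. After confirming the early peak with a plasmid spike, it can rank the speeds using standards prepared in a matching matrix.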